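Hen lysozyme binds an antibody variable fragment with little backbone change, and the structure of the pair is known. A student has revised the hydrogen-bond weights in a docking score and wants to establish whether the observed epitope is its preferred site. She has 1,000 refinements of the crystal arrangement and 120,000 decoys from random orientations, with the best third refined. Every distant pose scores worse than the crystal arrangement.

The usual approach declares success when the native beats every decoy, but it compares a supplied basin with rivals found by chance.

Refinement reaches a funnel only from about 3–4 Å interface RMSD. Let p be the probability that one short search delivers such a pose for refinement. After N independent searches,

P(miss) = (1 − p)^N ≈ exp(−Np).

In six rigid-body dimensions p can be tiny, even for a deep funnel. When Np is well below one, both halves of a run probably miss it, and polishing other clusters does not help.

We therefore need trajectories that leave one site and settle into others. Replica exchange provides them by swapping temperatures with probability

min{1, exp[(1/kTi − 1/kTj)(Ei − Ej)]}.

Run four independent low-resolution simulations of five million steps, using three temperatures from mostly bound to mostly unbound and restraining drift. Omit the hottest level and interchain scores above +10, then refine the remainder exactly like the native.

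Accept the score provisionally only if replicas rebind repeatedly, simulations agree and the native stays clearly lowest. A clearly deeper rival refutes it.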